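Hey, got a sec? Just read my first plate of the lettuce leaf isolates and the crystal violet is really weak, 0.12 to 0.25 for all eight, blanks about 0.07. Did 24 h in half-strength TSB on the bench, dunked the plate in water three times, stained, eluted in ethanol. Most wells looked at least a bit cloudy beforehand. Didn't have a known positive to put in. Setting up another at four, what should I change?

My best bet is that they need longer, since 24 h at bench temperature is short for many leaf isolates. Set up duplicate plates to read at 48 and 72 h, at 25 to 28°C if you can. Use 150 µL of a 1:100 overnight dilution per well, and keep them in a box with damp towels.

Medium is my next suspect, so run half-strength TSB beside tenth-strength and, if handy, a minimal medium, with triplicates and blanks for each. Borrow a known biofilm former, such as a Pseudomonas. A fresh colony will do for today.

You could also be washing off fragile films, so pipette gently instead of dunking. Stain with 175 µL of 0.1% crystal violet for 15 minutes, rinse, dry and elute in 200 µL of 30% acetic acid, which releases dye better than ethanol.

To tell these apart, read OD600 and look for surface films before emptying the wells. Low growth points to time or medium, flakes in the rinse to washing, and purple left after elution to the solvent.

If they grow well and stay weak while the positive works, they may just attach poorly to polystyrene, and I'd try counts from washed lettuce discs.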